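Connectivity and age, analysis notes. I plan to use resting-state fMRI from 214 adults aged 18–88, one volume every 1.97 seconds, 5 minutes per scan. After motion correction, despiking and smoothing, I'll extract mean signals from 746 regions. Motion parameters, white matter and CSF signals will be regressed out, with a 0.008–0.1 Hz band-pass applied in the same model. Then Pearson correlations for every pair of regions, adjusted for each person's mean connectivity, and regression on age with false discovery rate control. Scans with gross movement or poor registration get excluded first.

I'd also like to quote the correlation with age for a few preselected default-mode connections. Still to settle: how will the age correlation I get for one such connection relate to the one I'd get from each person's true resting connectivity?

I start with how well five minutes measures one person's connection. I have about 152 volumes, but a 0.008–0.1 Hz band over 300 seconds retains only about 55 degrees of freedom, and fewer after nuisance regression. That gives a sampling error of roughly 0.15 in Fisher z. True differences between people are plausibly of similar size, and day-to-day state adds more noise, so I expect a reliability of roughly 0.3–0.6 for one default-mode connection.

Noise unrelated to age leaves the slope in Fisher z unbiased, but inflates the spread of connectivity. The age correlation therefore shrinks by the square root of the reliability. Having 214 people only makes that shrunken value more precise, and preselection avoids selection bias without reducing the noise.

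Could residual motion or vascular ageing offset this? Either could shift a particular connection in either direction, but after cleaning, exclusions and adjustment for mean connectivity, I wouldn't expect them to restore the missing correlation. That adjustment also means I am describing connectivity relative to each person's average.

I expect my correlation to have the same sign but be appreciably weaker, roughly 55–75% of the true one, so a true −0.5 would appear as about −0.3 to −0.4. I would label it as the correlation for a five-minute measurement and report the slope per decade alongside it. I could also estimate reliability from split halves with the Spearman–Brown correction and divide by its square root, recognising that this misses between-day variation and probably undercorrects.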